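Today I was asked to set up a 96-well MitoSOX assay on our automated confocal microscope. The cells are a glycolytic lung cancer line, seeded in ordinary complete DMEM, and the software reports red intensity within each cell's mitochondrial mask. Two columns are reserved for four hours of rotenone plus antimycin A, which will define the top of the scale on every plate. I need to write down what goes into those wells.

The image brightness comes from oxidized dye, just as in cytometry, so the same biology applies. Glucose-fed cells may stay dim despite heavy inhibitor dosing. Strong brightening can take starvation and inhibitors combined.

I will rinse twice, then give 0.5 µM rotenone and antimycin A (trying 1, 10 and 100 µM) in glucose-free DMEM with glutamine, cystine and dialyzed serum. After four hours, I will load 5 µM MitoSOX for 30 minutes, still without glucose, wash, and image viable cells.

Reports conflict, so my first plate will test inhibitors, starvation, both and neither.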